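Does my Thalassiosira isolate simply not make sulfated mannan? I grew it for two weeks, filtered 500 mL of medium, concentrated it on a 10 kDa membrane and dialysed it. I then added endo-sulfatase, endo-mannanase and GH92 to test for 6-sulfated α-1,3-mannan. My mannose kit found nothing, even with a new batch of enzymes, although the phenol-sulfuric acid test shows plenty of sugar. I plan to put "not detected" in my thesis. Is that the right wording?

Write "inconclusive" for now. Your membrane kept other polymers along with any mannan, and that mixture can silence perfectly good enzymes, although the cause remains unproven. Run the medium over an anion exchanger first. Try a 1.35 M NaCl wash and a 2.5 M elution, verify by acid hydrolysis where the mannose emerges, then desalt and digest. Your kit also overlooks the main product, mannose-6-sulfate, so add an exo-acting sulfatase or switch to PAHBAH. Use "not detected" only if the purified sample stays negative and a pure mannan spike is recovered well.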